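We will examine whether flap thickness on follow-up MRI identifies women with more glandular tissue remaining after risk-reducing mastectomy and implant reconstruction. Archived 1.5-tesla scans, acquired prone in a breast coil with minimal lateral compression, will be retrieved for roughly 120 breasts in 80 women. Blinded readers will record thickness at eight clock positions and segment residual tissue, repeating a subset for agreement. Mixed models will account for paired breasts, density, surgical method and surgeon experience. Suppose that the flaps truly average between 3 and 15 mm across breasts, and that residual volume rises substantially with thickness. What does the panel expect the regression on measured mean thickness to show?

Your thickness measurement reflects the distance from the skin to the implant or underlying muscle, so deformation in the coil could alter it. To erase the relationship, though, that deformation would have to vary between breasts by several millimetres, or flatten thick flaps until they resembled thin ones. Prone positioning with minimal lateral compression should mainly change the shape of the breast, with small local effects on the flap. Averaging eight positions dilutes these further. A true range of 3 to 15 mm suggests a standard deviation of roughly 3 mm, so even 1 mm of independent error in the mean, including pixel and reader error, would reduce the slope by only about 10%.

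The segmentation responds to non-fatty tissue within the flap, which can include scar, vessels and partial volumes of skin or muscle as well as gland. If glandular volume were unrelated to thickness, you could still obtain a positive slope by counting the whole flap as residual tissue, or by missing small deposits more often in thin flaps. With segmentation restricted to fibroglandular tissue, however, a thick flap of pure fat should score near zero. Scar and missed deposits could alter the slope somewhat, but they are unlikely to cancel the substantial true increase you specify.

I expect the regression to show a clear positive association, with greater measured mean thickness predicting more residual glandular volume and the slope perhaps slightly attenuated by measurement error. About 120 breasts in 80 women should be adequate for a substantial effect after allowing for pairing and your covariates. Report the volume increase per millimetre with its confidence interval. Thickness should mark women likely to have more tissue remaining, although a thin flap will not guarantee that none remains.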